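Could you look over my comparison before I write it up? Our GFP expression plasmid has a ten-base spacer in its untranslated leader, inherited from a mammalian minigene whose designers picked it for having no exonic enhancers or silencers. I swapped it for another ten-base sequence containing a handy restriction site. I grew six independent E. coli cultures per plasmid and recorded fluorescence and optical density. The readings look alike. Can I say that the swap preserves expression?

Your two-plasmid comparison is suitable. Spacers like that can mislead when used as neutral baselines between competing splice sites, where an overlooked intronic element may suppress the proximal site. E. coli has no spliceosome, so that mechanism cannot affect your readings, and you need no splicing motif screen.

Subtract the blanks, divide fluorescence by optical density at a matched growth stage, and estimate the ratio of new to old with a confidence interval. Decide how much change you could tolerate. If the whole interval falls within that range, report that expression is preserved.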